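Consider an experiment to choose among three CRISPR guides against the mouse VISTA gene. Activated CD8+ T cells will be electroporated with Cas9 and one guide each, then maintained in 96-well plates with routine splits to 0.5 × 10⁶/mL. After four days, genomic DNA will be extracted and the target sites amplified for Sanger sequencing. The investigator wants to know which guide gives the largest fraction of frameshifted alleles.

Whether culture conditions can distort a measurement depends on which molecule is measured. In 96-well plates, activated mouse CD8+ T cells lose surface VISTA within a day of being diluted below about 3 × 10⁶/mL. This matters when editing is judged by antibody staining, because unedited cells can then look like knockouts.

Here the measurement is made on genomic DNA. An insertion or deletion remains in the chromosome whether or not the cell displays the protein, and an intact allele still reads as intact. The ordinary splitting schedule is therefore appropriate.

Grow all groups alike, including a control given a non-targeting guide. Extract DNA on day four, amplify across each cut site, and verify that each reaction gives a clean product. Sequence edited and control amplicons with the same primer. Decompose each mixed trace against its control to estimate the frequency of each indel size, then add up the frequencies of coding indels whose lengths are not multiples of three. Split to 0.5 × 10⁶/mL as planned, and select the guide with the highest reproducible frameshift fraction.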